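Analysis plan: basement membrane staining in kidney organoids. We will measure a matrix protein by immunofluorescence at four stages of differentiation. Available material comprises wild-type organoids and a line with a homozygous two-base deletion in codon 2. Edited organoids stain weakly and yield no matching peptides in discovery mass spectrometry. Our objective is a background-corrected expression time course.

Frameshifts beside the start codon can leave up to roughly 10% of normal protein, probably through downstream initiation, despite intervening out-of-frame ATGs and undetected peptides. Because that estimate rests on one protein, we will measure our own residue before choosing a blank. We will generate an independent gene deletion, verify its locus and lack of transcript, and stain all genotypes together. The residual fraction will be (mutant − null)/(wild type − null), using mean unsaturated intensities. Meanwhile, we will subtract only no-primary background and report remaining staining as possible protein.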